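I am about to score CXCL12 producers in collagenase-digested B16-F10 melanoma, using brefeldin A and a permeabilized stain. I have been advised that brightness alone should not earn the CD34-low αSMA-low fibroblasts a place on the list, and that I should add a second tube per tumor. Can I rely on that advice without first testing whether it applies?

Yes. In this very system, those fibroblasts stain strongly while most of their CXCL12 signal lies on the outside.

Above background, permeabilized signal = outside + inside, whereas intact signal = outside. The first reading cannot separate its two terms, so you need the second, and no pilot is required to justify it.

Split every digest, staining one tube cold and intact and the other permeabilized, with one antibody and separate background controls. Describe mostly external signal as surface-associated CXCL12, and withhold "producer" unless independent evidence, such as transcript, supports it.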